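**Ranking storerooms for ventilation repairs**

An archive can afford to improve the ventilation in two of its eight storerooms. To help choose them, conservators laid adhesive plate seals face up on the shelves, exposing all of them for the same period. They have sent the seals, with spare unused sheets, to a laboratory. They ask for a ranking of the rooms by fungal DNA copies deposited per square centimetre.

A ranking is meaningful only if the trapped DNA reaches the assay. The key decision is to lyse the spores while they are still on the seal. Releasing them with acetone or ethanol and extracting the evaporated liquid can abolish amplification, so a mouldy room may appear clean. Why this happens is not known. Beating the seal directly recovers about as much as extracting spores that were never stuck down.

**Confirm the material.** The glue has to stay in place during beating. Bio-Rad Microseal 'B' is suitable, but carbon tape breaks into clumps and can lose the signal. For other products, spike a spare sheet, examine it after beating and check that the extract amplifies.

**Extract the seals.**

1. Cut several 3 × 1 cm pieces from each, since settling can be patchy.
2. Bend each piece until just the edges touch, leaving the glue open to the beads.
3. Give each its own PowerSoil Pro bead tube and 800 µL of lysis buffer.
4. Run two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses, and chill on ice after each set.
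5. Purify according to the kit and elute in about 36 µL.

**Verify the yield.** The evidence for full recovery is slim, so dry tenfold dilutions of spores on spare seals overnight. Process them with equal aliquots lacking film, clean seals and reagent blanks. Fit the standards to Cq = m × log10(copies) + b, and obtain efficiency as 10^(−1/m) − 1. Each extract contains 10^((Cq − b)/m) × elution volume / template volume copies. The ratio of copies with film to copies without should approach one.

**Rank the rooms.** Divide each total by 3 cm² and compare room averages against the variation among seals. Treat anything under the lowest reliably amplifying spike as below detection. Indoor catches may be sparse, so use a pilot with weekly collections to choose future exposure times.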